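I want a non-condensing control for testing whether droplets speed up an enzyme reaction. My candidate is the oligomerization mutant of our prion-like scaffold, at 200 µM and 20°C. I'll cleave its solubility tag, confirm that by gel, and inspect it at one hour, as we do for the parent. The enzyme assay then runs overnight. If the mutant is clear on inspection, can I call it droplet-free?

You'd be certifying that something cannot happen from a brief look at a sample likely to do it slowly. A short test gives delayed and absent responses the same score. Some Arabidopsis mutants pass as susceptible to mildew in sparse, early assays, probably because the fungus is counted before the leaf's defensive lesions develop.

Your inspection is that early count. Droplets could emerge during the night, leaving both arms of the experiment with condensates, and you might dismiss a real effect on the enzyme.

Weakly interacting prion-like constructs can look clear for 10–12 hours after full cleavage and then separate, probably owing to slow nucleation. Clarity at one hour therefore doesn't place 200 µM below the threshold. Prepare concentration series of mutant and parent in assay buffer, seal them upon adding protease, and keep them at 20°C. Compare them together after at least 12 hours and again at 24, covering the whole assay. Choose a working concentration at which the parent condenses and the mutant stays clear throughout.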